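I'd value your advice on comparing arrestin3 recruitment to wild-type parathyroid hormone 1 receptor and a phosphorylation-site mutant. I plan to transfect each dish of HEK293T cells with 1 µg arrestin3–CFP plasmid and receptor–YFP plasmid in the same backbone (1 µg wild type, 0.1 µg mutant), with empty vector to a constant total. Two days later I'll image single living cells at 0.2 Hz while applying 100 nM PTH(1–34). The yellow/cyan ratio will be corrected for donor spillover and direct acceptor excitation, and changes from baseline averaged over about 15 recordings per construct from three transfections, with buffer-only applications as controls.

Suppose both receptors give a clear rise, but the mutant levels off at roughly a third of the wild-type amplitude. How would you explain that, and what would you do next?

I'd first suspect the tenfold lower dose of mutant plasmid, so I wouldn't yet blame the missing phosphorylation sites. Your ratio averages over all the arrestin–CFP in the cell, and unbound arrestin contributes cyan without FRET. With arrestin probably in excess, fewer receptors recruit a smaller fraction of it, which could easily cut the amplitude to a third with binding unchanged. Spillover and direct-excitation corrections won't fix that.

Next, I'd adjust the DNA amounts to match expression, measure directly excited membrane YFP and total CFP in each cell, and compare amplitudes at overlapping receptor-to-arrestin ratios. If the mutant still falls short there, you have evidence for impaired recruitment or an altered complex geometry.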